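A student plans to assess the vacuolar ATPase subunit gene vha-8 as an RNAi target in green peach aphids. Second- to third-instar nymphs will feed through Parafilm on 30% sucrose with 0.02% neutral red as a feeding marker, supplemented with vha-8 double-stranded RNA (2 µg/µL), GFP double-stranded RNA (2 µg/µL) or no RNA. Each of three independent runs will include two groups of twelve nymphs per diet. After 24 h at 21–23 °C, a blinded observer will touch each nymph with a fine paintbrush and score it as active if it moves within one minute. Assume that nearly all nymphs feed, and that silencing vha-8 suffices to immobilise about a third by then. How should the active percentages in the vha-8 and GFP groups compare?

Because the score is simply movement, anything else that makes nymphs sluggish could look like silencing, and neutral red is the obvious candidate. It is a weak base that accumulates in acidic compartments and can be toxic at high doses. However, 0.02%, roughly 0.7 mM, is an ordinary vital-staining concentration, and exposure lasts only a day. All three diets contain it, so any general toxicity would lower activity in every group. To obscure the comparison, it would have to immobilise a large share of the controls, which is unlikely when a nymph only has to move within a minute of being touched.

The dye could conceivably be harsher on nymphs whose vacuolar ATPase is impaired, exaggerating the difference. But its accumulation depends on the acidification that this pump provides, so silencing should, if anything, reduce trapping. There is little reason to expect a substantial interaction, and you are already assuming that silencing alone immobilises a third.

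The vha-8 group should therefore be clearly less active than the GFP group, at about two-thirds of its level. As rough figures, expect 90–100% active with GFP RNA and 60–67% with vha-8 RNA, a gap of around 30 percentage points. That is about eight active nymphs per group of twelve versus eleven or twelve, or about 45–48 of 72 versus 65–72 overall. The no-RNA group should resemble the GFP group, and the difference can reasonably be attributed to vha-8 silencing.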